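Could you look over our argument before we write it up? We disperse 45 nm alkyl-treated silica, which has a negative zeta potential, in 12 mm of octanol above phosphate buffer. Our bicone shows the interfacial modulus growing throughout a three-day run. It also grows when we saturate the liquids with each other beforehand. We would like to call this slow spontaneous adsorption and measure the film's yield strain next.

Hold that claim, because sediment resting on the interface gives the same signal. Negative silica can be repelled by the interface yet fall onto it once dissolved water promotes aggregation. Your saturated run supplied that water from the outset, so it cannot establish adsorption.

First, stand dispersions for three days in dry, half-saturated and saturated octanol, plus dry octanol over buffer. Use your cell's material and 12 mm depth, since plastic tubes may hide settling. Follow haze and supernatant concentration.

Convert the mass concentration lost, Δc, to monolayers with N ≈ ΔcH/(0.6ρd), where H is oil depth, ρ particle density and d diameter. If water promotes settling, start dry and interpret only the time before appreciable deposition. The mechanism rests on indirect evidence, so find that limit yourself.

Then measure pendant drop tension at several pH values against blanks, ideally including positive silica. A decrease supports adsorption once impurities are excluded. If tension is unchanged and haze develops, report probable sedimentation and omit the yield strain, although sparse adsorption remains possible.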